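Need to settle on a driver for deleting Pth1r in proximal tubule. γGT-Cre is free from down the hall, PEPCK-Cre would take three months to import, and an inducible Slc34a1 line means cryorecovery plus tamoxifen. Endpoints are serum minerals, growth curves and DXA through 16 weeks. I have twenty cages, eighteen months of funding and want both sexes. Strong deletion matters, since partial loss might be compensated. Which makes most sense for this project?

I would use γGT-Cre and check deletion in the first litters. It is available now, works in both sexes and becomes active in kidney mainly after birth, early enough to affect your growth curves.

PEPCK-Cre is a poorer fit because the commonly used line is X-linked, making heterozygous females mosaic, and it has some liver activity. The Slc34a1 knock-in disrupts one copy of NaPi-IIa, a PTH target central to your phosphate endpoint, while tamoxifen itself alters bone. It is worth the trouble mainly if you need adult-onset deletion.

Breed Cre-positive flox/flox mice to Cre-negative flox/flox mates for littermate controls, genotyping for the deleted allele to catch germline recombination. Allow about six months to reach experimental litters. Six breeding cages and fourteen holding cages should support roughly ten mice per sex and genotype in staggered cohorts.

Before expanding, assess three or four mice per genotype by Pth1r in situ hybridization with a proximal tubule marker, since whole-kidney qPCR includes receptor from other cells. Confirm a blunted urinary cAMP response to PTH(1-34), and measure serum PTH, because normal minerals can hide compensation. If deletion is patchy, switch to flox/null mice, so Cre has only one allele to excise, and include Cre-negative flox/null controls.

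Also test vertebrae and femur separately for excision, and check for curly tails and malformed vertebrae. γGT-Cre can recombine in spine while sparing long bone, which could confound growth and whole-body DXA if those cells use Pth1r. If the spine is positive, rely on length and density in excision-negative limb bones, or change driver.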